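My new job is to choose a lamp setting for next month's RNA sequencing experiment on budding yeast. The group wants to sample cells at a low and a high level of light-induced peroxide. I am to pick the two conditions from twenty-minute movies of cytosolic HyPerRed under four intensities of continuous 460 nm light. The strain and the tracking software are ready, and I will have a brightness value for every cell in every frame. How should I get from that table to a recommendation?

The choice depends on ranking the settings by peroxide, and raw brightness can't give me that ranking. In yeast under continuous blue light, HyPerRed is steady for a couple of minutes and then declines even as peroxide builds. Bleaching that outruns the sensor's brightening is the likely explanation. If I just plotted change from baseline, I would conclude that light lowers peroxide. I couldn't sort the settings by slope either, since intensity also changes the fading. We could end up sequencing the wrong samples.

So I need a measure of the fading at each setting, and I will get it this way.

1. I will grow a separate strain expressing C199S, the variant that doesn't respond to peroxide. It is just as red as the sensor, so it needs its own cells.
2. I will film it at all four intensities, matching the sensor movies in exposure, frame interval and duration, with an image before the blue light starts.
3. For every cell of both strains, I will calculate N(t) = F(t)/F(0), where F(0) is that cell's fluorescence before illumination.
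4. I will average N(t) over the C199S cells, separately for each time and intensity.
5. I will divide each sensor cell's N(t) by the matching C199S average.
6. I will compare these ratios across intensities at the planned harvest time. Values above 1 indicate increased peroxide, and in wild-type cells I expect a larger rise under stronger light.

It is tempting to save microscope time by fitting a decay curve to the sensor traces themselves. That fit could swallow the slow, real increase I am trying to measure, so I won't use it.

The ratio assumes that both probes lose the same fraction of their brightness, and it gives relative changes, which are all I need for a ranking. I will schedule all eight combinations of strain and intensity and choose the two sequencing conditions from the corrected curves.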